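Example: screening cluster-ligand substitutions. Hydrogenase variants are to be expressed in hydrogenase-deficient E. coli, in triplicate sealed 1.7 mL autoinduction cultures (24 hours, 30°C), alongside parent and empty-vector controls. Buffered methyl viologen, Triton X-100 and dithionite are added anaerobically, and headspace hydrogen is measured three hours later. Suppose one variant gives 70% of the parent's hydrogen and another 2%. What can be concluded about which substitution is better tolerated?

I first ask what differs between these vials besides the substitution. Host, medium, reagents and timing are shared, and the empty vector reveals background hydrogen. Growth could differ, but it would take a roughly 35-fold difference in cell mass to explain the gap, which would be obvious in the cultures. The variants may also differ in folding, cluster assembly or stability. Those effects don't cancel, but they are part of what tolerating a substitution means.

The three-hour endpoint might not cancel either. If the parent depletes the reductant or slows as hydrogen accumulates, 70% would overstate the better variant's relative rate. That would compress differences among active enzymes, though, and could not plausibly reverse this order.

I conclude that the substitution giving 70% is much better tolerated, in the sense of yielding active hydrogenase in this host with methyl viologen as donor. The 2% variant is severely impaired, and has residual activity only if it exceeds the empty vector. These percentages are not specific activities, so deciding whether the poor variant makes less mature enzyme or transfers electrons badly would require protein measurements and initial rates.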